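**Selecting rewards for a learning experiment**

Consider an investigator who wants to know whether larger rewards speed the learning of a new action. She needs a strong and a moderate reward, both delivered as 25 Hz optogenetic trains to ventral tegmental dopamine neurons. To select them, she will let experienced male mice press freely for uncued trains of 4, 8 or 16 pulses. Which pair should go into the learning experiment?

The choice depends on a calibration that can tell the candidates apart. Free pressing cannot, since all three sustain similar rates when the lever re-arms immediately. Imposing a 1 s lockout spreads them out: responding remains high at 16 pulses, becomes intermediate at 8 and sinks to floor at 4.

The investigator should obtain steady free pressing and then introduce the lockout, timing it from each train's end. She should compare press rates outside stimulation, because totals of earned trains are constrained by the schedule.

As outcomes differ among laboratories, calibration begins with the two extremes, tested in the same mice at 0 and 1 s in counterbalanced order. A separation that develops or increases at 1 s shows that free pressing masks a difference. Random ratios averaging 5–10 presses also merit a pilot, although their support comes from frequency comparisons in rats rather than from durations.

If her calibration gives the expected ordering, she should take 16 and 8 pulses forward as the strong and moderate rewards.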